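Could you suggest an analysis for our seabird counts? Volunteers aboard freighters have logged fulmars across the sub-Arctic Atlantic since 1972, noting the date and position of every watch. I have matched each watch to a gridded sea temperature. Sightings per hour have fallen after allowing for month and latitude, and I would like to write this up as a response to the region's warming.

First find out whether the water under your observers warmed. Freighter routes can shift toward colder seas, enough to erase or reverse regional warming despite your adjustments.

Using your grid, fit temperature = month effect + a × centered latitude + b × year + error twice. Use the watched cells and months, weighted like your counts, and then all regional cells and months. Compare both year slopes and their intervals, since I cannot predict the mismatch for your survey.

If they disagree, report a decline along the surveyed tracks, and withhold the warming explanation until you have further evidence.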